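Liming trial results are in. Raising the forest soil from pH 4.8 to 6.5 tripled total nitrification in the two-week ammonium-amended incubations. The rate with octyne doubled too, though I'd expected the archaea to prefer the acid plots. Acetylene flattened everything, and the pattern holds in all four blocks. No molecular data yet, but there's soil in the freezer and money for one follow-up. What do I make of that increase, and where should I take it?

Liming may really have stimulated the archaea. They often dominate acid soils because they cope with scarce ammonia, but many, particularly Nitrososphaera relatives, do better near neutrality, and your pH change gives about 50 times more free ammonia at the same ammonium concentration. Since the total tripled while the resistant rate only doubled, their apparent share actually fell by a third. Bacteria gained more, which fits your expectation.

The main alternative is incomplete inhibition. Octyne usually works well in soil, but if some bacterial activity escapes, the resistant rate will rise with the bacteria even if the archaea are unchanged, and do so in every block. Comammox Nitrospira could also contribute, as octyne does not cleanly assign their activity. The acetylene result makes heterotrophic nitrification unlikely, but does not show that octyne worked. If you have intermediate time points, look at those first: a doubling present from the first days reflects existing populations, while late acceleration suggests growth. Either could involve archaea or bacteria.

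I'd spend the money on one repeat incubation with amoA qPCR. Use both pH treatments from all four blocks, with no inhibitor, 4 µM aqueous octyne or acetylene, giving 24 bottles. Keep the original ammonium dose and temperature, and air and redose every two or three days. Measure nitrite plus nitrate on days 0, 1, 2, 7 and 14, and quantify archaeal, bacterial and comammox amoA on days 0 and 14. Collect fresh soil, because freezing can affect the groups differently, and check the final pH, since nitrification acidifies.

If the doubling appears within 48 hours and archaeal copies rise more under octyne than acetylene while the others stay flat, you have a strong case for archaeal stimulation. Bacterial growth under octyne indicates escape, which can inflate even the early rates. In that case, estimate the surviving bacterial activity at each pH by fitting a growth model to nitrate and gene counts together. Comammox growth means the resistant rate cannot be assigned to archaea alone.

If fresh soil is unavailable, run the same qPCR on the frozen samples. That will show whether liming changed the populations, though not which was active. If you froze soil from the start and end of the incubations, test that first, as it could replace the repeat. Until inhibition is verified, report the rate as octyne-resistant nitrification, which may include bacteria.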